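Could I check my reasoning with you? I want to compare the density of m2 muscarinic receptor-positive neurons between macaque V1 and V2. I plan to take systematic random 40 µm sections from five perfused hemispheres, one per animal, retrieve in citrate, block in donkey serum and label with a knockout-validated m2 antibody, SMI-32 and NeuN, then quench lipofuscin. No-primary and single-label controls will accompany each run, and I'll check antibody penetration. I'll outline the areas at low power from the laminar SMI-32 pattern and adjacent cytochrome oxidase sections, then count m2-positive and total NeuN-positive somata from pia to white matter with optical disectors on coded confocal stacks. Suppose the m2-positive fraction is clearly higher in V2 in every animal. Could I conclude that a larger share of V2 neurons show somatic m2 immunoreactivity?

The claim concerns the proportion of neurons with detectable somatic m2 labelling, so the question is whether anything could shift that proportion artificially between neighbouring areas. V1 packs neurons considerably more densely than V2, which would complicate a comparison of positive cells per unit volume. Dividing by NeuN counts from the same disectors addresses this, and also cancels shrinkage. Larger somata are not favoured by disector counting, while systematic sampling from pia to white matter represents the layers in proportion to their neurons.

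Circular boundary drawing would be a concern if the areas were identified from m2 staining itself. Here they are defined by SMI-32 and cytochrome oxidase, which distinguish V1 from V2 clearly and independently. SMI-32 labels only a subset of neurons, but it does not determine which cells are counted. NeuN misses few cortical neurons, making a large area-specific error in the denominator unlikely.

Dense m2 labelling in the neuropil, especially in some V1 layers, could obscure faint somata or make adjacent processes resemble a labelled cell rim. This is the most plausible remaining bias, but confocal sectioning with a NeuN-defined cell body allows labelling to be followed through successive planes, so ambiguous cells are unlikely to produce a clear difference across the whole cortical depth. Knockout validation supports specificity, quenching and no-primary controls address lipofuscin, and single-label controls address bleed-through. The penetration check guards against missed cells deep in the section. Perfusion and retrieval differences should largely cancel because both areas are compared within each animal.

A clearly higher fraction in all five animals would therefore support, with reasonable confidence, the conclusion that a larger share of V2 neurons show somatic m2 immunoreactivity. The risk of an artefact explaining that result appears low, and the wording appropriately makes no claim about absolute cell density, total receptor abundance or cholinergic function. The study should go ahead as planned.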